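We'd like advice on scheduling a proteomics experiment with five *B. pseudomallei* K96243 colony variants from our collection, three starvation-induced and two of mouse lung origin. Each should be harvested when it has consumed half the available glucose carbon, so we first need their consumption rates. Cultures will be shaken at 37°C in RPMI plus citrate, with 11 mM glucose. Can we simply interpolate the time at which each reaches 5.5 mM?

That would have you harvesting too early. These variants convert glucose to gluconate, which collects in the medium to around 30–90% of the original glucose, despite the absence of an annotated glucose dehydrogenase. Two cultures at 5.5 mM glucose can therefore have consumed very different amounts of carbon.

1. Save starting medium and set up replicate cultures of all five variants. None can stand in for another.
2. Collect supernatant and record biomass at, for example, 0, 5, 10, 16, 24, 30, 40, 50 and 60 hours. Continue after glucose runs out. Lung isolates lose glucose more slowly, their gluconate usually peaks near 30 hours, and most of their net consumption comes between 30 and 60 hours.
3. Quantify glucose and gluconate from the same proton NMR spectrum, and add their molar concentrations. This is the step that matters most.
4. Calculate net consumption as the initial sum minus the current sum. For rates, divide each interval's fall by its duration.
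5. Check that growth is believable given everything removed, counting citrate and amino acids too.
6. Interpolate when each variant's sum reaches half its initial value, adding samples if that part of the curve is steep.
7. Measure both compounds again at the actual harvest.

Is this certain to work? For net consumption in your medium, yes, it removes the error from gluconate, and the further product 2-ketogluconate is undetectable under these conditions. It won't reveal when gluconate uptake starts, because production and uptake can overlap. How much accumulates in other media or with little oxygen also remains an open question. If you change either, assay all three compounds at the outset and when glucose is half and almost fully depleted.

For the experiment you describe, harvest each variant when glucose plus gluconate reaches 5.5 mM.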